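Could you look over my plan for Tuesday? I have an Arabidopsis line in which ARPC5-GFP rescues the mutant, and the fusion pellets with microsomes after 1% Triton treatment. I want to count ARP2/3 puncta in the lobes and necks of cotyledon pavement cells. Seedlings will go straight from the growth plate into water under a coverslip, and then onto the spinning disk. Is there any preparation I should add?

Your preparation is fine as it stands. ARP2/3 can be lost when aldehyde-fixed cells are treated with detergent for antibody staining, and that is when prior MBS crosslinking is called for. Your seedlings are alive in water with their membranes intact, so nothing will extract the complex.

Mount them without squashing the cotyledons, and collect cortical stacks promptly at low laser power. Record untagged seedlings under the same conditions to identify autofluorescence. Then apply one detection threshold throughout and report puncta per unit of cortical area for lobes and necks.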